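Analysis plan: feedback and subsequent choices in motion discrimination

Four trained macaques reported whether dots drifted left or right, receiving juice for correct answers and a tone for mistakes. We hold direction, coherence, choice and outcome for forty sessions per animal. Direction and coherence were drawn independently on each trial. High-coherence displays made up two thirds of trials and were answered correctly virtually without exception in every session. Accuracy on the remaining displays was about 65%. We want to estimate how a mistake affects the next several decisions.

We will fit one history regression per monkey to all completed trials and report it as the primary analysis.

Pooling misleads when an animal spends stretches ignoring the display and choosing one target. Those stretches supply many of an expert's errors and can turn real switching into apparent repetition. The primary analysis must then separate engaged from disengaged trials with a latent-state model. Here, any such stretch would produce mistakes on about half of the high-coherence displays within it. These displays are frequent, randomly placed and virtually never missed, so there are no appreciable stretches to separate.

1. We will code rightward choices as +1 and leftward choices as −1. For lags k from 1 to 7, win_k will equal the choice k trials earlier if it was rewarded, and zero otherwise. We will define err_k likewise for mistakes. Lags will not cross session boundaries.

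2. For each monkey, we will fit logit P(right) = session bias + signed coherence terms + Σ(a_k·win_k + b_k·err_k). A weak penalty on the coherence terms will keep them finite where performance is perfect.

3. We will read a negative b_k as a tendency to leave the side that failed, and a positive b_k as a tendency to choose it again.

4. We will plot the error weights against lag, and repetition probability against the number of consecutive errors. These routine figures describe the time course. A persistent side bias would appear in them as flat positive weights and rising repetition, which we have no reason to expect.

5. We will report each monkey's weights and error count, together with the mean and its interval across animals. Most of the information will come from difficult displays, where history has room to influence the answer, and with four animals the interval may be wide.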